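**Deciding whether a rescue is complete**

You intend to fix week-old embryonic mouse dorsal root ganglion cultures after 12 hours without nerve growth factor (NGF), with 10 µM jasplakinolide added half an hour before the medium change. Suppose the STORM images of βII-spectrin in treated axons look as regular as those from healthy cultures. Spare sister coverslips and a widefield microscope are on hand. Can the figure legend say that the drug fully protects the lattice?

A legend claiming full protection would credit the whole axon with what is true only of its stained parts. In these neurons, 10 µM jasplakinolide preserves the roughly 190 nm repeat through 12 hours of withdrawal, but occasional stretches keep tubulin and lose spectrin staining. Withdrawal alone lowers periodicity without reducing coverage over that time. Scoring only stained stretches hides the drug's gaps, while averaging them in makes absence look like disorder.

1. Assemble drug and matched vehicle cultures, each with and without NGF. Co-stain βII-spectrin and βIII-tubulin.

2. If you have changed the dose, stabilizer or neuron type, don't assume that gaps will or won't occur. First treat healthy sister cultures with drug or vehicle for the planned duration. Lower coverage with the drug means periodicity will miss part of its effect.

3. Select axons in the tubulin channel alone. This matters most, because no later analysis can recover axons passed over for patchy spectrin. A workable choice is unbundled axons under 700 nm in diameter, from about 3 mm beyond the clustered cell bodies to 40 µm before the tip. Proximal axons in low-density cultures are less periodic even when healthy, possibly because of plating rather than position.

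4. Measure coverage in widefield images. Binarize both channels, thin the tubulin mask to centerlines and register it to the spectrin image. Divide spectrin-positive centerline length by total centerline length.

5. Inspect each gap. Tubulin must be continuous and in focus across it, so that you don't count a break or a focus error.

6. Measure periodicity separately by STORM. One workable method is to bin localizations at 10 nm, autocorrelate 1,900 nm segments, average the curves per axon and subtract the trough near 95 nm from the peak near 190 nm. State how you handled empty segments.

7. Plot both measures for all four groups.

Expect a mostly preserved lattice with occasional gaps, whose cause is unknown. If periodicity is normal but coverage falls, write "order is preserved where spectrin remains detectable" and give the coverage beside it.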